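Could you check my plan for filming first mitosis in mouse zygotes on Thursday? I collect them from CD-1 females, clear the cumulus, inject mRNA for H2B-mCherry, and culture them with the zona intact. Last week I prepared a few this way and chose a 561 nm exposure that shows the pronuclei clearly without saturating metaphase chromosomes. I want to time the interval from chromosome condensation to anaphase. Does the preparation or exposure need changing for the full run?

Keep both as they are. The zona becomes a concern when zygotes take up SPY555-DNA or SPY620-Actin from the medium. Removing it with acid Tyrode's reportedly makes that staining much stronger, so exposures chosen on intact embryos may then saturate. Your label is translated inside the cell from injected mRNA and never has to cross the zona. Acid treatment would only make the embryos more fragile. Inject the same dose, allow the same expression time, and record with last week's settings, since your pilot matches the experiment.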